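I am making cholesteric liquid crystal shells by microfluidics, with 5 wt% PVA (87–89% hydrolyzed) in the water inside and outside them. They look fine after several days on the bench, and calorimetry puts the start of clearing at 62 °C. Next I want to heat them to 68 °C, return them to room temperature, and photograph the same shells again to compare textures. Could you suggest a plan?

Remake the shells with at least 98% hydrolyzed PVA, at 5 wt% in both aqueous phases, dissolving it at 90–95 °C. With your present grade, shells can survive heating yet burst within seconds of cooling from isotropic to cholesteric, leaving nothing to photograph. Highly hydrolyzed grades keep them intact. They also largely or entirely remove the anchoring change near clearing, so expect few or no focal conic domains during heating. The evidence is qualitative and covers one mixture family, so first cycle a small sample, counting intact shells before and after.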